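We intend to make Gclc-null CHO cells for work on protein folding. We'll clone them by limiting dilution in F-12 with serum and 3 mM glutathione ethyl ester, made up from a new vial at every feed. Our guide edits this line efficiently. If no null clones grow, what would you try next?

Reply: I wouldn't suspect stale reagent, since you'll prepare it at each feed.

The plan does assume that a compound designed to deliver a missing metabolite really delivers it. That depends on uptake and processing, which vary among cells, so a failed rescue needn't mean that the mutant is beyond rescue.

In GCLC-null pancreatic cancer cells, this dose of ester can leave glutathione depleted. If that holds for CHO, you could abandon a workable knockout. Switching to a ferroptosis inhibitor might not help either, because those cells die largely by apoptosis. Reports conflict, however, and your cells need their own test.

Try plain reduced glutathione at 3 mM, freshly dissolved, with 100 µM β-mercaptoethanol throughout cloning and expansion. In the pancreatic cells this recovers clones even though intracellular glutathione stays low, whereas glutathione alone gives a few days of growth and almost no colonies. Once you have a verified null, seed 1,000–3,000 cells per 60 mm dish in the combination, the ester or 10 µM vitamin E, and let colony counts at days 10 and 17 decide.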